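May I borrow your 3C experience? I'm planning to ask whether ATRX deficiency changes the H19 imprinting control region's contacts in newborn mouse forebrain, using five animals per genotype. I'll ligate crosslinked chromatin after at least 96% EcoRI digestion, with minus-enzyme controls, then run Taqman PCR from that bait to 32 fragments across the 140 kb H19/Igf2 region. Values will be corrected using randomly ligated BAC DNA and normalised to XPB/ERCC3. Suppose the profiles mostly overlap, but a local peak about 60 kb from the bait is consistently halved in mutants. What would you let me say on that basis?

Let's draw the bait at zero and plot ligation frequency against distance. Even without loops, we get a high signal near the bait that decays outward, because fragments on the same chromosome collide. At 60 kb that background is still real, and the BAC correction doesn't remove it, since it corrects for primer and probe efficiency. Could it explain our result? Collisions alone give a broadly smooth decline, whereas we have a peak above its neighbours. A general change in compaction would also shift a run of fragments, and our profiles mostly overlap. Background is therefore a poor explanation. If anything, it sits beneath both peaks and makes the proportional loss of specific contact look smaller.

Next we can ask whether the mutant libraries are simply worse. Poorer crosslinking, ligation or loading would affect many products, and both the XPB/ERCC3 normalisation and the matching flanks argue against that. We would need a roughly twofold loss of cutting at that particular site, repeated across mutants, to mimic this result. With digestion at 96% or better, that is unlikely, and it is easy to confirm by PCR across the site in the digested aliquots.

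So I'd let you say that ATRX deficiency reduces the contact frequency between the H19 imprinting control region and a region about 60 kb away in newborn forebrain, with the normalised 3C signal roughly halved and the rest of the surveyed profile largely preserved. We can reasonably describe that as a selective weakening of a looping interaction. We should show the whole profile and name the EcoRI fragment, since that sets our resolution. The measurement averages over cells and both parental alleles, so claims about which allele changes, whether ATRX acts directly, or consequences for H19 and Igf2 expression would each need their own experiment.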